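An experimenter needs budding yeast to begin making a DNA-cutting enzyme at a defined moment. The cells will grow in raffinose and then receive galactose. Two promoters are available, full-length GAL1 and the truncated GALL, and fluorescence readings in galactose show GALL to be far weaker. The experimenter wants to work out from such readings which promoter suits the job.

At steady state, fluorescence is F = B + cs/(d + g), where B is autofluorescence, c brightness, s synthesis rate, d degradation rate and g growth rate. Omitting a degron minimizes d, exposing weak synthesis.

Now write s = induced rate × fraction escaping repression. Truncation can change both factors. GALL's first factor is about 50-fold lower, but in raffinose its product exceeds GAL1's, probably because Gal80 repression needs the Gal4 site pair that truncation breaks.

Induced readings therefore cannot rank leak. Measure F − B in raffinose with identical, stable, single-copy reporters, and favor the lowest, usually GAL1.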